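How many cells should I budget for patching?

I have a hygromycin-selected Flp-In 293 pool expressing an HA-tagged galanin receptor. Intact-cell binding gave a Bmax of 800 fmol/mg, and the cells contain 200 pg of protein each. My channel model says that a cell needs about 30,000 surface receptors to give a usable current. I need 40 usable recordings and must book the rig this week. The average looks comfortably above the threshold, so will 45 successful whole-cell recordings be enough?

Best answer: You can't tell yet. Your mean is M = 0.602 × 800 × 200, or about 96,000, but the booking depends on the fraction q above 30,000. Hygromycin selects only for resistance. Despite the shared integration site, some receptors give pools ranging from undetectable to very bright, and how often is unclear.

Stain chilled live cells for HA and run flow cytometry, setting the detection threshold with parental cells. Subtract background, scale the intensities to average M, and read off q. Budget 40/q recordings, plus a margin.

If you must book first, hold M fixed and try negative fractions f of 0, 0.25 and 0.5, with expresser CVs c from 0.35 to 1.5. Draw expressers from a lognormal with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These are only stress tests, but the narrow case needs about 40 recordings, whereas f = 0.5 with c = 1.5 needs about 90. That difference makes the stain necessary.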